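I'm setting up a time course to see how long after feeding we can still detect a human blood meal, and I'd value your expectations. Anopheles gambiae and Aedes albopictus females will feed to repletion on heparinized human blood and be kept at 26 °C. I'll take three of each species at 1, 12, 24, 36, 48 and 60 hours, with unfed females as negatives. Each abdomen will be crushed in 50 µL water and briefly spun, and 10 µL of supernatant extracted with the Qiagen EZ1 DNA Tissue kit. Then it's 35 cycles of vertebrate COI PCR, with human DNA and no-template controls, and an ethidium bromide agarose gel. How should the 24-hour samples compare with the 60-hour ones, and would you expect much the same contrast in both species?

The signal depends on how much intact human mitochondrial DNA survives digestion. Red cells supply essentially none, but white cells and platelets in a full meal provide plenty of copies for 35 cycles, even from a fifth of the homogenate. Heparin can inhibit PCR, so could that hide them? The meal is only a few microlitres, you take a fraction and purify it, and the 1-hour samples would reveal any serious carryover. I wouldn't expect it to shape the time course.

At 26 °C, digestion is well under way by 24 hours, but much of the meal remains. By 48 to 60 hours it is largely finished and the remaining DNA is scarce and fragmented. Both species digest on roughly that schedule, and three females per point won't resolve a modest difference between them.

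So I'd expect clear bands at 24 hours, perhaps weaker than at 1 hour, and none or only an occasional faint one at 60 hours, with much the same contrast in both species.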